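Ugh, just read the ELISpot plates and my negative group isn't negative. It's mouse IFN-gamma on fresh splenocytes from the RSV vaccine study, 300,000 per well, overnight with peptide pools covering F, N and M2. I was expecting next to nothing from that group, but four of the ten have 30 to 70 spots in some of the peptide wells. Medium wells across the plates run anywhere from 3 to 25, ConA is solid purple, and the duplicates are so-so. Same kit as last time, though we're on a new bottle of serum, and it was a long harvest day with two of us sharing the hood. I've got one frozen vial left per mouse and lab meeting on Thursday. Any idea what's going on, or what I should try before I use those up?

First, was your negative group challenged with RSV? If so, these are probably real responses, since infection primes T cells against all three proteins. Responses to an antigen absent from the vaccine are the giveaway, especially M2 in BALB/c mice.

If they were never challenged, my bet is background from the new serum or cells sitting too long, given the variable medium wells and duplicates. Compare each mouse with its own medium wells: 30 spots over 25 is noise, while 70 over 3 deserves attention. Check the images for debris, then line the four up by harvest order, operator, cage and plate position. Clustering by time suggests handling, while strong neighbours suggest carryover. A pattern matching the vaccinated mice suggests a sample or dosing mix-up, and one pool raised across groups suggests that pool or its DMSO.

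Before thawing, test any stored sera for F and N antibodies. Antibodies only to vaccine antigens suggest misdosing, and those to other antigens suggest infection. Also compare old and new serum on spare naive splenocytes.

If it's still unclear, thaw the four plus two clean negatives and a vaccinated positive. Rest them for a few hours and run triplicates in proven serum or serum-free medium, with DMSO-matched controls. For Thursday, showing each mouse beside its own background is enough.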